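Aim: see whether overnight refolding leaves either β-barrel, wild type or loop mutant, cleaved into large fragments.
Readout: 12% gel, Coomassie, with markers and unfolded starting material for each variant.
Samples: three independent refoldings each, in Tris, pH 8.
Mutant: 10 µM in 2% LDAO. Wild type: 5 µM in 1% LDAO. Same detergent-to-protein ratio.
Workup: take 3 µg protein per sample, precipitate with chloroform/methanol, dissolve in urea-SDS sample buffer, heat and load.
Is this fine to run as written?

The two samples enter the workup at different concentrations, so it is worth following what actually goes into each tube. Assuming the loop change barely alters the molecular mass, 3 µg of wild type takes twice the volume of 3 µg of mutant. Twice the volume at 1% LDAO contains the same amount of detergent as the mutant aliquot at 2%. For a 30 kDa barrel, for example, you would take 20 µL and 10 µL, each carrying about 200 µg of LDAO.

That much detergent could distort an SDS gel if loaded directly, but chloroform/methanol precipitation removes most of it, and neither variant starts with a greater burden. The volume difference is easily accommodated by the usual solvent and water proportions. The different refolding concentrations could affect folding yield or the rate of any proteolysis, which would matter if you were attributing a difference to the mutation. You are only asking whether each preparation ends up cleaved.

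A barrel can also run in more than one form. Folded protein often resists SDS and migrates differently from unfolded protein, so an intact chain can resemble a fragment, while a nicked barrel can hold together and appear intact. Solvent precipitation followed by heating in urea-SDS should collapse those forms and release any pieces. Each variant has its own unfolded starting material alongside, so a mobility shift from the mutation or a pre-existing contaminant should not be mistaken for new cleavage.

Recovery and staining are less dependable for tiny peptides than for whole proteins, but large fragments should generally precipitate well and resolve on a 12% gel. With 3 µg loaded, substantial cleavage should give visible Coomassie bands. Trace cleavage or a few residues trimmed from an end could escape notice, but both fall outside your aim. An occasional lost pellet would show as a faint lane overall, and three independent refoldings keep one such lane from deciding the result.

It is fine to run as written.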